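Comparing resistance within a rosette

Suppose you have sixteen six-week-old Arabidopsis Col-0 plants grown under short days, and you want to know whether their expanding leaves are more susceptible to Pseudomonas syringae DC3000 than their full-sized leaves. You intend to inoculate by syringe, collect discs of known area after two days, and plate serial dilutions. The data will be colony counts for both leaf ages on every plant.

Include two strains: wild-type DC3000 and a coronatine-deficient (cor−) mutant derived from it. Wild type can grow to similar levels at both leaf ages while cor− grows more in young leaves, so wild type alone can miss a real difference in resistance. Results vary among laboratories, and your first experiment should check the pattern in your own plants.

1. Choose both ages from the same plants, using adult leaves beyond leaf ten. Young leaves should still be dividing over more than half their area. Mature leaves should be full-sized, with no senescence.
2. Suspend each strain at OD600 0.0002 in 10 mM MgCl₂, and infiltrate the strains separately into both ages. This doubles the samples.
3. Count bacteria at day zero and 48 hours. Correct the delivery if starting counts differ.
4. For each strain, calculate the 48-hour age gap as mean log₁₀ CFU/cm² in young leaves minus that in mature leaves, with a confidence interval.
5. Test the age × strain interaction, accounting for leaves from the same plant, to see whether the gaps differ.

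The cause of the masking is unsettled. Coronatine may suppress the stronger salicylic acid defenses of mature leaves, although the gap persists in npr1 mutants, so NPR1-dependent signaling cannot explain all of it. Alternatively, wild type may approach a growth ceiling at both ages. Running both strains helps in either case, but does not distinguish the explanations. Nor is masking established for other doses, times, accessions or tissues.

If the gap is clearly larger with cor−, keep and report both strains without attributing it to salicylic acid. If both show clear gaps of similar size, wild type suffices under these conditions. If neither shows one, report no detectable difference and give the intervals. If the intervals are too wide to tell, repeat with both strains.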